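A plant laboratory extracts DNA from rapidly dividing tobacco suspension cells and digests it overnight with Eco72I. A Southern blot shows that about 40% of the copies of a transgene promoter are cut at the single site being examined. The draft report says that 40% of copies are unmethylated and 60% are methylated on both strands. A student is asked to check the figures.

The cells are dividing rapidly, and replication temporarily leaves methylated sites with a methyl group on only one strand.

**Question 1. Where do those copies appear on the blot?**

They can appear in both bands. At 1.8 units per pmol of short duplex for 16 hours at 37 °C, expect Eco72I to cut very roughly half of hemimethylated DNA, whichever strand is methylated. A methyl group beside the cleaved bond does not ensure protection.

**Question 2. What does 40% cleavage establish?**

The cut fraction is C = N + hH, where N is the unmethylated fraction, H is the hemimethylated fraction and h is the share of H cut. Incomplete methylation lies between C and C/h. If h is 0.5, that means 40% to 80%.

**Question 3. What should the student do before reporting?**

The student should measure h, because a rough value from short duplexes may not transfer to genomic digests. This requires unmethylated, top-methylated, bottom-methylated and fully methylated duplexes with the promoter's flanks, digested under matching conditions. The first must be completely cut and the last spared.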